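A product of the expected mass is easily taken for an enzyme's true product. However, when an oxygenase makes a ring containing an oxygen–oxygen bond, supplementary iron can yield an isomer instead, probably by breaking that bond. The enzyme gets assigned the wrong function.

Fluorescence can be equally misleading. If a protein's cysteine is locked in a disulfide, prolonged exposure to a cysteine-directed maleimide dye labels its amines, and it glows regardless. Each reagent has more chemistry available than its user intended.

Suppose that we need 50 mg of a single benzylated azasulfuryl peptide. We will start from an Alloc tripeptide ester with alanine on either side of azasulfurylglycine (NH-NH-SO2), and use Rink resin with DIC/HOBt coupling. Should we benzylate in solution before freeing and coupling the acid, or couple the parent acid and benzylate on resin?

The second route also exposes a susceptible group to conditions aimed elsewhere.

- Acid activation corresponds to adding iron or dye.
- The sulfonyl-bound hydrazide NH corresponds to the peroxide or amines.
- A negative Kaiser test reassures as falsely as mass or fluorescence.

The particular result here, probably caused by deprotonation, is that the parent acid can donate mainly Alloc-Ala, deleting two residues.

Extra iron can often be omitted, but activation is essential, so the nitrogen must be occupied during coupling. For one target, benzylate first, then couple using acid, DIC and HOBt at 1.25 equivalents each. If several analogues are wanted later, protect that nitrogen on the Alloc ester with Fmoc-OSu (1.2 equivalents), free the acid, couple and cap, then remove Fmoc with 20% piperidine and alkylate on resin.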